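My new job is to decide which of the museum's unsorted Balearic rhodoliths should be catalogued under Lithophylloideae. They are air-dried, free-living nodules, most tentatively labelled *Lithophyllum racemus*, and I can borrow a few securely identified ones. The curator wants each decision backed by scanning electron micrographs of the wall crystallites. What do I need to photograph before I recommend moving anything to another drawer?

The evidence for the subfamily is an outer layer of rhomboidal plates with radial rods further in. So the entry I must be most careful with is "plates absent". In Mediterranean *L. racemus* and *L. pseudoracemus*, plates are regular in the basal hypothallus, while the same nodule has irregular crystallites in the perithallus above it and often in the surface epithallus. If I photograph only the surface, I could evict a specimen that belongs where it is.

Labs don't all get the same result on this, so I'll start with the identified nodules. On each fracture I'll photograph the walls between neighbouring filaments in all three tissues without changing magnification. Then I'll hide the tissue names, score the pictures and tally how often each tissue gives clear rhomboids.

Next come the unsorted ones. I'll begin at the customary place, the epithallus and the meristem just below. Clear rhomboids there are good enough.

If I get only vague grains or rods, the hypothallus is my first thing to try, bearing in mind that better classification from it isn't established. I'll hunt for an old conceptacle, a reproductive chamber, with prostrate cells growing over it. Those cells are secondary hypothallus, and their plates are about 0.3–0.4 µm across. The original basal layer is my second choice. A fracture may expose neither, in which case my notes must say so.

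I also need the right layer and angle. I want the outer crystallites lying parallel to the cell membrane, and I want them face-on, since a plate seen edge-on looks like a rod. I'll note the true radial rods separately.

Finally, I'll match each unknown to the references tissue for tissue, so I don't read anatomy as taxonomy. I'll book the first session for the identified nodules and leave the drawers alone until the unclear specimens have had their second look.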